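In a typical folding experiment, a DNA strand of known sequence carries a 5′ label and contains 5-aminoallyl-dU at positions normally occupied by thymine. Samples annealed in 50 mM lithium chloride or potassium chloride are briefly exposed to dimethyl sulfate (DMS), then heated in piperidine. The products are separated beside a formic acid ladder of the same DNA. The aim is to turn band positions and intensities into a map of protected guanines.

The reading follows from which fragments become visible.

1. **A band represents a cleavage site.** Destroying residue n leaves a labelled piece of n−1 nucleotides. Successive bands up the gel therefore represent sites progressively nearer the 3′ end.

2. **The chemistry determines which sites appear.** Ordinary DNA gives A and G bands with formic acid, and G bands with DMS. Aminoallyl-dU (X) is also cleaved in both reactions after piperidine. The ladder is therefore A+G+X, and the DMS pattern is G+X.

3. **Omitted sites accumulate as numbering errors.** If the jth guanine has m X residues before it, it produces DMS band j + m. Someone who treats X as silent thymine calls that band guanine j + m, placing it m guanines too far toward the 3′ end. Ladder assignments likewise slip by m purines.

4. **Correct numbering needs the complete list.** Write down every A, G and X, then align the list to a distinctive cluster, because the shortest pieces may be lost. Bands strong only in the ladder are A. Those shared with the lithium lane are G or X, as the sequence dictates. The resolved band count should match the list, leaving gaps at C and unmodified T.

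5. **Intensity measures accessibility only at G.** When most strands remain uncut, a guanine's signal approximately tracks its N7 exposure. Subtract background and divide by total lane signal. Because lithium disfavours quadruplexes, the potassium-to-lithium ratio estimates the remaining exposure, giving protection = 1 − (potassium intensity / lithium intensity). Including a neighbouring X can understate a tract's protection.

The premise about X rests on limited qualitative evidence from enzymatically made DNA and should not be extended to conjugated or different modifications. Test it with a thymine version, which should lack the X bands, comparing patterns instead of exact mobilities. A clean piperidine-only control cannot exclude X bands in treated samples.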